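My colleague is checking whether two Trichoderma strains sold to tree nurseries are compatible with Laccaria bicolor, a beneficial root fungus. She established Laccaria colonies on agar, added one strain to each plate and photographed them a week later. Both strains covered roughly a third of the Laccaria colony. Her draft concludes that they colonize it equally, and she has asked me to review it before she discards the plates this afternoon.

She should keep the plates. Her photographs support similar surface spread, but the draft makes a claim about quantity. One strain could have built a much denser mat on that third, or pushed along the agar beneath the part that looks untouched. Buried growth is documented for only a few Trichoderma pairings, so she should look for it in vertical sections of spare plates. To compare amounts, I recommend the following work.

First, she should rephotograph the plates and remove everything within each Laccaria boundary, including the Trichoderma above it and the mycelium pressed against the agar. Growth beyond the boundary stays behind. This step matters most, since no assay can count hyphae that a cork borer or light scrape has left on the plate.

Second, she should weigh, freeze and homogenize each harvest on its own, then extract DNA from a weighed sample.

Third, she should run absolute qPCR with primers specific to Trichoderma, ideally for a target present once per genome in both strains. Tenfold dilutions of a known standard provide the line Cq = a + b × log10(copies). Efficiency, calculated as 10^(−1/b) − 1, should fall around 90–110%. Laccaria alone should be negative, and diluted extracts should give proportionally fewer copies if there is no inhibition.

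Fourth, she should convert each Cq to N = 10^((Cq − a)/b). Copies per colony are then N × dilution factor × (elution volume/template volume) × (harvest mass/sample mass). A percentage of total DNA would be ambiguous, because losing Laccaria also raises it.

Finally, she should compare log10 totals with each plate as one replicate, reporting a mean difference d as a 10^d-fold change.

The revised draft should describe sporulation, because spores and dead hyphae are counted too. A higher total would not itself prove harm, although a Laccaria-specific assay would help estimate suppression.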